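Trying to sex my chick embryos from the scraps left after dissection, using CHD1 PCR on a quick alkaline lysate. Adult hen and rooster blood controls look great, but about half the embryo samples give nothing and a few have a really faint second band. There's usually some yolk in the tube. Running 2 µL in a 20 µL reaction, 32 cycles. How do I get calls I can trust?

Yolk is probably inhibiting the PCR, with low DNA input the runner-up.

1. Rinse scraps in PBS, lyse in 20 to 30 µL, neutralise, spin and sample beneath any fat.
2. Test failed lysates neat, diluted 1:5 and spiked with hen DNA. Rescue by dilution or a failed spike means inhibition. If only the spike works, use more tissue.
3. Run 35 to 38 cycles with 0.4 mg/mL BSA, and column-purify stubborn samples.
4. Include blanks and controls diluted to embryo levels.

A faint second band could be a true W or maternal carryover, so confirm it on clean tissue with a W-specific PCR plus an autosomal control. Accept only matching duplicates, and call males only when the Z band is strong, because W can drop out.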